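How much of an effect would remain if its supposed cause were disabled? Acid and base pumped into a shallow well to switch a surfactant on and off produce swirls that seem to be the surfactant's work. Leave out an ingredient of the surfactant and they persist, possibly driven by density differences.

An enzyme overexpressed in fruit fly clock cells can shift activity between day and night. So can unrelated proteins, perhaps by straining the cells' protein upkeep. In both cases, the act of supplying the agent produces effects attributed to the agent itself.

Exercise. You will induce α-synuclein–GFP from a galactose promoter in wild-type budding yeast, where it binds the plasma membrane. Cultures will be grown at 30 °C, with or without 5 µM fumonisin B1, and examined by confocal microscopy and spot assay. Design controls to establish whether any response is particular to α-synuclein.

Solution. Supplying this protein also imposes a load, whose effects will be misassigned unless a control shares it. Membrane traffic corresponds to the feeds and to the flies' extra protein. Indeed, when sphingolipid synthesis is inhibited, even innocuous membrane-anchored GFP forms puncta in most cells, and fumonisin can make it severely toxic. Soluble GFP is spared, and so exaggerates specificity.

Fuse the last nine residues of Ras2 or Ste18 to GFP's extreme C terminus. Run this beside α-synuclein, soluble GFP and binding-impaired A30P, with one vector and promoter. Confirm comparable abundance and harmless plasma membrane localization without drug. Score puncta at six hours and treated-to-untreated growth at three days. Only α-synuclein's excess over anchored GFP is a candidate for specificity.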